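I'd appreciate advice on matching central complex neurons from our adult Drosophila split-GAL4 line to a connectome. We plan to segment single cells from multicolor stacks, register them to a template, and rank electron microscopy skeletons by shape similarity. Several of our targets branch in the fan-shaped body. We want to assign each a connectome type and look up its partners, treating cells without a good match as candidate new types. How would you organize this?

A light microscopy image shows a neuron as it appears in a particular line, and that may differ from its usual shape. Some fan-shaped body arbors cover only part of their layer in one split-GAL4 line, and possibly in others. Reports on that line describe shortening in types that look complete with other drivers. A shortened cell could match the wrong skeleton or pass for a new type, and further examples from the line would share the problem.

I would work in this order:

1. Shortlist matches by soma position, fiber tract, layer and branches in other regions. Keep layer-spanning candidates even when your cell is narrower. Choosing a skeleton for its short arbor and then citing it as confirmation would be circular.

2. Mark partial cells known only from your line as putative, recording the line and the number of examples.

3. Search existing stacks for known layer-spanning types. Calculate single-cell arbor width over layer width for these in your line and an unrelated one, with a common reporter and several brains apiece. If yours are narrower, your targets' extents may be too low as well. If they reach across, line-wide shortening is unlikely, but each target still needs its own confirmation. Without such types, move on.

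4. Look first for an identifiable example of each target in another driver, ideally with your reporter and neither of your hemidrivers. Where none exists, use the reconstruction identified from the other features, remembering that one animal cannot show the natural range.

5. Accept partial innervation when that independent source shows it too. Some cells, including columnar neurons, are normally partial.

For any unresolved cell, retrieve partners for both the partial and the full-width candidates. Base your circuit claims on the connections they share, and hold off on naming a new type.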